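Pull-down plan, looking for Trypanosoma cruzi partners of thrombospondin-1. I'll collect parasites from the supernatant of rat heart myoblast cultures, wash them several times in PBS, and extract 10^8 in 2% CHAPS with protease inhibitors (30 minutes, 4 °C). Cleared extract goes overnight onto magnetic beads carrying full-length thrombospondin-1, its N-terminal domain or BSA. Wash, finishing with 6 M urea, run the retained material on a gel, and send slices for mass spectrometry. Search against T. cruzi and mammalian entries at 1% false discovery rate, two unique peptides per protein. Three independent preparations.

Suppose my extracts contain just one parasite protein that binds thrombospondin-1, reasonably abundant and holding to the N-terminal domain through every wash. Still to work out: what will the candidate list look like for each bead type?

My first thought is what comes along with the parasites. Rat cell debris and serum proteins can survive PBS washes, and some, such as fibronectin, bind thrombospondin-1. To mislead me, though, they would have to survive 6 M urea and then be assigned to T. cruzi. With mammalian entries in the search and two unique peptides required, that is unlikely. Even conserved proteins generally yield peptides that distinguish the species.

I also wonder whether the binder could bring its own parasite partners along, since CHAPS preserves many complexes. The urea should strip most of those, along with most nonspecific binders. Traces of abundant proteins such as tubulin may persist, but I would expect them on the BSA beads too. Losing the real binder isn't a concern, because it holds through every wash by assumption, and full-length thrombospondin-1 contains the same domain.

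So I expect that one parasite protein to stand out on both the N-terminal and full-length beads in all three preparations, and to be absent or at trace levels on BSA. The raw lists will also contain bait or albumin peptides, keratins and a few host proteins. Once those and the shared background are removed, each thrombospondin list should reduce to essentially that one candidate, leaving none for BSA.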